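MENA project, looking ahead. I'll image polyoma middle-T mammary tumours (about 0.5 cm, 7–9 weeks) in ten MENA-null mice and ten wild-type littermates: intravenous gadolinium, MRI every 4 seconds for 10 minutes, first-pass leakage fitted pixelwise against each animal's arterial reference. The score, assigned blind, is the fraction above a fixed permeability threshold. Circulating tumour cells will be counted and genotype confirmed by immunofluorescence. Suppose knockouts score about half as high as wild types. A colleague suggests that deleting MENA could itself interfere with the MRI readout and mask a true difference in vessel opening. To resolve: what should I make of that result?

Let's ask what this method needs from a tumour. Contrast MRI relies on blood delivering gadolinium, gadolinium altering water relaxation, and a known arterial input. It is routinely applied to vascularised solid tumours like these, and we measure the input in each animal.

Could deleting MENA break those assumptions? MENA regulates actin, and the signal needs no MENA-dependent reporter, binding or uptake. To mislead us directly, its loss would have to change tissue relaxation or contrast behaviour substantially, and we have no plausible route for that. Besides, masking would shrink a difference, and we have found one. If anything, it would make our result an underestimate.

We should also consider delivery, since first-pass leakage depends partly on perfusion and vessel area. Poorer vascularisation could lower the score, but comparing small tumours of similar size and age limits gross differences such as necrosis. The early enhancement curves and vessel staining can check what remains.

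So we take the result at face value: MENA-null tumours have about half as much highly leaky tissue, supporting a role for MENA in vessel opening. That is a halving of the fraction above threshold, not necessarily of permeability itself. Fewer circulating tumour cells would support the link to intravasation.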